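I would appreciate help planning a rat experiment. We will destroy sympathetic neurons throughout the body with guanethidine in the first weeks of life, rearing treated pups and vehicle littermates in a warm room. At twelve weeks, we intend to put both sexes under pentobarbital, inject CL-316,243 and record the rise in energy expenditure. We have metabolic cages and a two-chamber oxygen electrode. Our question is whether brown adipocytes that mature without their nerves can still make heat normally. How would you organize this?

I would make conscious animals the main test. In warm-reared mice with genetic, body-wide sympathetic loss, the CL response can be markedly blunted under pentobarbital even though brown fat respiration and UCP1 are normal. Much of that gap depends on anesthesia, for reasons still unsettled. In your rats this is a risk to check, and its size is unknown.

1. Keep both groups warm from birth. Rearing at room temperature would mix impaired cold recruitment into your question.

2. Pilot the mouse protocol, adjusting dose and temperature to suit rats. It uses individual metabolic cages at 33 °C, 90 minutes of acclimation, a saline injection and then 1 mg/kg CL, with the animals awake throughout.

3. Average CL-induced expenditure over minutes 40–180, counting from the saline. Examine the traces for movement and handling noise, and for a slow rise that an early window would exaggerate.

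4. Run an ANCOVA with treatment, sex and body weight, and compare treatments within each sex. In the mice, awake testing can remove most of the gap, but males may keep some.

5. If any conclusion will rest on pentobarbital data, test both groups in both states, in balanced order with a washout. Match dosing, handling, temperature and the early and late windows. A wider gap under anesthesia means you should rely on awake testing, while a gap that depends only on the window suggests altered speed.

6. Digest brown fat in 2 mg/mL type 1 collagenase. Record basal oxygen consumption, then add 1.25 µM CL, 1 µM oligomycin and 10 µM FCCP in succession, checking that these amounts suit rat cells. Run the groups side by side and repeat with chambers swapped.

7. Weigh the depots and measure thermogenic proteins, since rates normalized to baseline do not give whole-depot capacity.

A whole rat's response also depends on delivery of drug, oxygen and fuel. Conclude that the adipocytes are defective only if the isolated cells respond poorly too.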